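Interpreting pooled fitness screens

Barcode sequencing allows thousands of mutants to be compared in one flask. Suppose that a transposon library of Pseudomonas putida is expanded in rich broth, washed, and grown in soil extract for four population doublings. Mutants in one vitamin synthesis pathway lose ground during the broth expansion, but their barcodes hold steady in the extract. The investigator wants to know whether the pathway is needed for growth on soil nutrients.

Most people would first read the neutral scores as evidence that soil provides the vitamin. However, cells enter the screen with cofactor that washing cannot remove and that their enzymes reuse. A content Q permits approximately log2(Q/Qmin) doublings, where Qmin is the least that supports growth in the new environment. A sixteenfold excess would last this entire screen. Poor fitness in broth is no safeguard, since the requirement in extract may be lower.

Deeper sequencing cannot resolve this. The decisive change is to limit the cofactor during preculture. Use individual mutants, which also prevents feeding by neighbours in the pool.

1. Establish whether the mutant needs the vitamin in defined medium. If so, some must be provided to obtain an inoculum.
2. Titrate to a level that lowers final density while leaving the cells viable.
3. Raise mutant and wild type at both this level and a plentiful one. The plentiful cultures control for the switch of medium.
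4. Transfer all four cultures to extract with and without the vitamin. Determine this dose independently, as rescue may take much more than preculture did.
5. Count viable cells once they are established, and express growth as log2(final count/initial count). Score poor establishment separately.
6. Continue for many generations, diluting into fresh extract as necessary, to reveal any delayed arrest.

Failure of the depleted mutant alone, corrected by the vitamin, suggests that reserves disguised a need for synthesis. Uncorrected failure may reflect starvation injury, inadequate delivery or a separate function of a pathway intermediate. Comparing early and late blocks in the pathway tests the last explanation. If depleted mutants track the wild type throughout, the step is dispensable, and environmental supply or cofactor-independent growth can be investigated.

This procedure extends growth observations on one species and one cofactor, whose stores were not measured chemically. Carryover is therefore an explanation to exclude in each new system.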